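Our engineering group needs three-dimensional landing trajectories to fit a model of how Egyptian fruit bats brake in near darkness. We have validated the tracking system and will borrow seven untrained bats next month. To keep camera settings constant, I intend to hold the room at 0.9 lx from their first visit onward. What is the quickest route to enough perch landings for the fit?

Turn the lights up for training, even if you cannot film those sessions. Naive bats kept at 0.9 lx may never learn where to land, leaving you few trajectories. They apparently need a good look at the room first.

Work at about 28 lx until each bat makes 80% of its landings on two consecutive days. Leave the perch exactly where it is, go down to 0.9 lx, and retrain to the same threshold. Evidence for this is modest, so verify that second pass in every animal before collecting flights for your model.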